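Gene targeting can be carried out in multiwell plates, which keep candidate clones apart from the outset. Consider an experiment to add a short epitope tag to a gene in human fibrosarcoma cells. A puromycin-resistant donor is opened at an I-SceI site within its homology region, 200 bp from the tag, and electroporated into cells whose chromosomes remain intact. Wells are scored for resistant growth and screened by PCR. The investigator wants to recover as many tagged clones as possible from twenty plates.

The donor should enter as a circle, together with a plasmid expressing nuclear-localized I-SceI. Although free ends promote integration, cutting beforehand can cost about two-thirds of the resistant clones and leave none correctly targeted, possibly because linear DNA is degraded. The site should also be moved about 1 kb from the tag, with homology on both sides, because edits near the break are often lost. Support for these rules is narrow, so first compare both donor forms at equal total DNA, scoring resistant clones per viable cell.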